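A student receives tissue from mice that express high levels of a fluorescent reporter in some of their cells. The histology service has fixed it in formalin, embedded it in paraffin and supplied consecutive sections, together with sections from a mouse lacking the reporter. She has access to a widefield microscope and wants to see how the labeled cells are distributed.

Signal in such sections comes from whichever reporter molecules survive processing, on top of tissue background.

**1. Why might starting with antibodies waste time?** A small surviving share of an abundant protein can suffice, as with TagGFP2 and mScarlet in lung.

**2. What should she try first?** She should dewax, rehydrate and mount with DAPI, omitting retrieval, then photograph sample and control identically.

**3. Does darkness mean no expression?** No. Even abundant reporters sometimes lose fluorescence, and labs' findings conflict. She should immunostain neighbors of dim or blank sections, and compare both approaches on known expressing tissue.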